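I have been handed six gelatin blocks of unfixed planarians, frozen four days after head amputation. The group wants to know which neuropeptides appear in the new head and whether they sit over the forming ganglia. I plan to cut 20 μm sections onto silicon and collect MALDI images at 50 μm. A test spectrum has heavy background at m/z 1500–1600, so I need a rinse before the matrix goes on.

A rushed map could show a peptide as absent where the new tissue had simply split or flaked away. Both nitrogen and a desiccator can crack these sections after rinsing. I suspect capillary pressure, roughly twice the surface tension divided by the pore radius, which slower evaporation won't remove. I need supercritical CO₂ drying, which avoids the liquid–gas interface.

I'll dip each chip in ice-cold 150 mM ammonium acetate for 10 s and pure isopropanol for 30 s. Above all, it must still be wet when I submerge it in isopropanol in the critical point dryer.

Then I'll admit bone-dry liquid CO₂ (90 s slowly, 30 s normally), purge for 4 min or until the solvent clears, and stay above 1200 psi and 31 °C for 4 min. I'll bleed the warm chamber slowly to 550 psi, vent, and apply matrix.

Peptides should remain detectable and in place, but the evidence is only qualitative. I'll photograph each head before rinsing and after drying, and check known neuropeptides against ganglia in a nuclear-stained neighbor.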